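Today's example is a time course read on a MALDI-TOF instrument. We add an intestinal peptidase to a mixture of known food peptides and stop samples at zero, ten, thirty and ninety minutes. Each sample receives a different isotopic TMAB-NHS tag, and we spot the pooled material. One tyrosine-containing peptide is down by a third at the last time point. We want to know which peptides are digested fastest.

Remember that each time point met a different reagent preparation. Its impurities can iodinate tyrosine and histidine or cyanylate cysteine, so that decline could have arisen in the labeling tube, whichever instrument reads it. Look for peaks 125.897 or 251.793 daltons higher for iodination, and 24.995 higher for cyanylation. Even if you find none, fit decay curves only to peptides lacking all three residues, because the others' unmodified peaks may be depleted. Your reagents might be clean, but establish that first: identical aliquots must give equal channels and negligible side products.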